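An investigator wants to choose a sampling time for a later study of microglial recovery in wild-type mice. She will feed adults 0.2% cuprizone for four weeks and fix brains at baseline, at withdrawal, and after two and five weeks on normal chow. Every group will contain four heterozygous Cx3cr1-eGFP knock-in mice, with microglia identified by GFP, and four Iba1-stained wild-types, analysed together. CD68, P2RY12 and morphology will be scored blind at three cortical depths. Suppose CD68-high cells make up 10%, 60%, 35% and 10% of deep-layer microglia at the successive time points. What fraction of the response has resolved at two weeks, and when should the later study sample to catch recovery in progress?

The response is measured above baseline, so its size at withdrawal is 60 minus 10, or 50 percentage points. After two weeks, 25 points remain, and after five weeks none do.

Pooling the lines deserves a look, because the knock-in replaces one Cx3cr1 allele and could alter microglial behaviour. However, heterozygotes retain a functional receptor, and every time point contains the same mix, so a constant offset between lines cancels. To make two weeks a poor choice, wild-types would have to be near 60% or 10% at that time, with the reporters at the opposite extreme to average 35%. That would require radically different recovery rates, whereas losing one allele is more likely to have a modest effect. Viewing the four wild-types separately would readily reveal such a split.

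GFP and Iba1 might also identify different cells. In cortical parenchyma, however, they label almost the same population. Both also label some macrophages, but these should be a small minority in cuprizone-treated cortex, far too few to explain a 25-point fall.

About half of the response has therefore resolved at two weeks, as measured by the proportion of CD68-high microglia in the deep layers. The later study should sample at about two weeks after withdrawal, six weeks after starting cuprizone, when recovery is clearly under way but incomplete. By five weeks on normal chow this marker is back at baseline, although P2RY12 and morphology may follow their own schedules.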